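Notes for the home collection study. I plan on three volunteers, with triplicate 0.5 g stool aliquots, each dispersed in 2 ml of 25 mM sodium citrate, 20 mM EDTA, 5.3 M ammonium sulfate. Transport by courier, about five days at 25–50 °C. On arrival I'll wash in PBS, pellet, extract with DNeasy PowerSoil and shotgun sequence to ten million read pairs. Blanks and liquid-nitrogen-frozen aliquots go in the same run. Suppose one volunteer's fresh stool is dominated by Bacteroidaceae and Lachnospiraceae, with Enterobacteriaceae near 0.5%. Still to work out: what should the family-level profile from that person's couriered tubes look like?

The first question is whether anything can grow during five warm days. In untreated stool, Enterobacteriaceae could expand greatly from 0.5%. Here, 0.5 g of stool dilutes 2 ml of preservative to roughly 4.2 M ammonium sulfate, far beyond the salt concentration at which enteric bacteria multiply. Dispersing the sample removes the unprotected core in which a bloom might otherwise occur.

The second question is whether DNA survives spells at 50 °C. The solution is essentially an RNAlater-type preservative: concentrated salt precipitates proteins, including nucleases, while EDTA binds the metals that many nucleases need. Some nicking and depurination may occur, but short-read sequencing tolerates these, and damage would have to be severe and strongly family-specific to rearrange the profile.

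The PBS wash could also discard DNA released from damaged cells, particularly Gram-negative Bacteroidaceae. However, this preservative contains no detergent or chaotrope and leaves most DNA within cells that can be pelleted. Even losing a fifth of the DNA from a family at 40% would only lower it to about 35%. Diluting the dense solution with PBS before spinning helps the cells pellet fully.

The couriered tubes should therefore remain dominated by Bacteroidaceae and Lachnospiraceae, with Enterobacteriaceae still near 0.5% and probably below roughly 1%. The major families may differ from the frozen aliquots by several percentage points through preservation and extraction effects, but the triplicates should agree closely and resemble that volunteer's frozen profile more than either of the other volunteers.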